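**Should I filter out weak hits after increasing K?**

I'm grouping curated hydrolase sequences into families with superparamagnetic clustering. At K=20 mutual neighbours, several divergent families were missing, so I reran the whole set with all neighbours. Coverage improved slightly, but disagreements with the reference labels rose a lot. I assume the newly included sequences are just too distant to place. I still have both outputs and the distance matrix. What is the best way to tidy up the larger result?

**Best answer**

Removing the newcomers could discard good assignments and leave most of the damage. Your rerun also gave the existing clusters more edges. Their members can account for over half of the added errors, even when most newcomers land correctly.

Evidence for that split is thin, so check yours. Join the outputs by sequence ID and count wrong and missing labels. The total change equals the change among sequences clustered both times, plus errors among newcomers, minus the old errors of sequences that dropped out.

If the first term dominates, rebuild like this:

1. Run K=2 from near-zero temperature to complete melting.
2. Lock in the leaves, which are clusters that dissolve without splitting into at least two groups of three or more.
3. Keep one representative per leaf, choosing the smallest total distance to its fellow members.
4. Repeat with representatives plus unassigned sequences at K=6, 20, 64 and all neighbours, scoring representatives where they were first placed.

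Compare coverage and errors with your fixed-K outputs after each round, and stop once additions get too unreliable. Early mistakes stay locked in too.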